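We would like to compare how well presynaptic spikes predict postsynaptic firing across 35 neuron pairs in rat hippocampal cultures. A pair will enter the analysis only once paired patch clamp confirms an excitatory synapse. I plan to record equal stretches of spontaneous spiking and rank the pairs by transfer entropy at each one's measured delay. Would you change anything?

Ranking by plain transfer entropy has a weakness when used to discover synapses: it ignores sign, and in simulated networks anticorrelated, largely unconnected pairs crowd out real ones. That is the reason for restricting such searches to positive correlations.

Your pairs will all have excitatory synapses established by patch clamp, so no unconnected pair can enter the ranking. Filtering by sign could only discard confirmed connections. Use one bin width throughout, calculate transfer entropy at the measured delays and rank all 35 as you propose.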